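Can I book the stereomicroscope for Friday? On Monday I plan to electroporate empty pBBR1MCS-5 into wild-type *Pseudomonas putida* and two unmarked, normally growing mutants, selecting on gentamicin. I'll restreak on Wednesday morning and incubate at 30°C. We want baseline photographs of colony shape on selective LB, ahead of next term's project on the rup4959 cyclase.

You needn't fear photographing too early, since Wednesday to Friday gives the usual 48 hours. I did pause over reading a strain's appearance just after giving it a plasmid. Where the appearance depends on an introduced gene, damage to that gene can hide behind intact resistance and pass for an effect of the mutation. That is the concern with pBBR1 carrying rup4959, which is best mated in: electroporation reportedly rearranges it, for unknown reasons, and mutants could look falsely smooth.

But that error requires a cyclase insert whose activity can be lost, and Monday's plasmid is empty. It's an ordinary vector, for which electroporation is a standard route. All it must do is replicate and confer resistance, and growth on your plates demonstrates both.

So electroporate on Monday, restreak on Wednesday, and book the microscope for late Friday morning, photographing all three strains under the same lighting.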